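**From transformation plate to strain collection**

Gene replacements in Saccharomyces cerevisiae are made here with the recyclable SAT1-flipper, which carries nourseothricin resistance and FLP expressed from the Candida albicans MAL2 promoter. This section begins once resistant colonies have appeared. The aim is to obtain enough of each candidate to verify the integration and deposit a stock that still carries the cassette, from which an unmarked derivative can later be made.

**Keep these strains on selective plates for as long as the cassette is needed.** They grow inefficiently in liquid containing nourseothricin, so the usual selective overnight may yield little even from a correct clone.

1. **Purify on YPD agar with 10 or 75 µg/mL nourseothricin.** Either supports propagation. Streak the untransformed strain too, and choose a level that blocks it while candidates thrive. Do not simply borrow the natMX dose of 100 µg/mL.
2. **Incubate at 28–30 °C.** Single colonies usually take two to three days.
3. **Expand each clone as a patch.** Cover about 2 × 2 cm of a new selective plate and grow for one to two days. This replaces the overnight culture, so add patches when you need more material.
4. **Harvest by scraping.** Put cells straight into 15% glycerol for −80 °C and into water for DNA preparation. Recover frozen stocks on selective agar to restore selection immediately.
5. **Keep any essential liquid step brief and drug-free.** Regard such a YPD culture as possibly mixed, because glucose does not fully silence MAL2 and FLP can remove the cassette.
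6. **Amplify both junctions and across the locus.** Junction bands establish integration, while a short flanking product reveals excision. To estimate retention, plate equal volumes and divide the selective colony count by the plain YPD count.
7. **Excise only after banking.** Induce FLP overnight in drug-free YP-maltose at 28 °C, then plate on YP-maltose for three days. Find sensitive colonies on YPD with and without 10 µg/mL drug, and verify them by PCR.

Weak broth growth has been described only qualitatively, in W303. Ongoing excision may explain it, but this is untested, and the patching and retention checks are practical advice. Do not assume that stable natMX, GAL1-driven flippers or other species behave this way.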